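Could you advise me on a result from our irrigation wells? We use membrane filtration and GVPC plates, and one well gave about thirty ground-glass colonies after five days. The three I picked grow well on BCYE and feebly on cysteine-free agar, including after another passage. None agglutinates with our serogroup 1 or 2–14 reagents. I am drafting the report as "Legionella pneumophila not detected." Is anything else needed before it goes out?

Please change the draft to "presumptive L. pneumophila, identification pending." Some environmental strains combine persistent, feeble growth without cysteine with negative latex reactions. Those traits belong to the organism, so they can mislead after filtration just as after tray culture, although their frequency is uncertain.

Test all three isolates by mip qPCR or by MALDI-MS in duplicate, accepting an identification when at least one score exceeds 2.00. An unidentified spectrum is inconclusive. Report L. pneumophila if either method identifies it, and include the cysteine result alongside if your prescribed plate method requires it.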